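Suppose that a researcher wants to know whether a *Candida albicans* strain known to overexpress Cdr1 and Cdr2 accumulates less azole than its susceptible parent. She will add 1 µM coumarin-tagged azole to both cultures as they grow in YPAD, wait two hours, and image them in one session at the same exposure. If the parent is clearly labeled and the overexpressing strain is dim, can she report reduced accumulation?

Start from what makes up the image. A cell's brightness is its background fluorescence plus a contribution from the probe it holds. That contribution can be small for two reasons: the conditions fail to load even susceptible cells, or this particular strain accumulates less under conditions that work.

The first case arises when *C. albicans* is given this probe at 1 µM in PBS, with or without glucose. Susceptible cells then stay dark as well, so darkness cannot distinguish the strains.

Now apply that to her design. Both strains are loaded in YPAD, and they share a dose, a loading time and an exposure. Any general failure of loading would therefore darken the parent too. A clearly labeled parent of the same species in the same run excludes that case and leaves a difference between the strains.

To express its size, subtract each strain's unstained background and divide the overexpressor's signal by the parent's. The ratio describes accumulation, while resistance is measured by minimum inhibitory concentration. She should keep her protocol and report the dim signal as reduced accumulation.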